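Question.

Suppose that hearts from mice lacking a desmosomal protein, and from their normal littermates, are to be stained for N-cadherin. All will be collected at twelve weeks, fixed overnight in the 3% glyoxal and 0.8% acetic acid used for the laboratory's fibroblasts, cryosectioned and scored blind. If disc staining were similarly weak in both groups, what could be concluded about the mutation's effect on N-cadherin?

Model answer. Both groups pass through a preparation adopted from another material, with no evidence that it suits this one. Such a transfer can suppress the very signal being measured. Equal treatment does not rescue the comparison, because two different quantities look alike once both are pushed towards background.

The transferred step here is the fibroblast fixative. Although effective on cultured cells, it leaves mouse heart with roughly a sixth of the N-cadherin signal-to-noise obtainable without the acid. This is an empirical finding from few hearts, and whether acidity or acetate is responsible is unresolved. The error would run towards finding no difference, so a real loss in the mutants could be missed. Weak discs in normal littermates would call the assay into question, and nothing firm could be said about the mutation.

Glyoxal does not require acid in heart, and the experiment should begin without acid or ethanol. Combine 3.75 mL of 40% glyoxal with 46.25 mL PBS, perfuse after a PBS flush, and immerse overnight at 4°C. First examine normal hearts alongside controls fixed in paraformaldehyde for 15 minutes and overnight, dividing peak by valley intensity across discs. Once normal discs stand well above background, compare the genotypes using plain 3% glyoxal for both.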